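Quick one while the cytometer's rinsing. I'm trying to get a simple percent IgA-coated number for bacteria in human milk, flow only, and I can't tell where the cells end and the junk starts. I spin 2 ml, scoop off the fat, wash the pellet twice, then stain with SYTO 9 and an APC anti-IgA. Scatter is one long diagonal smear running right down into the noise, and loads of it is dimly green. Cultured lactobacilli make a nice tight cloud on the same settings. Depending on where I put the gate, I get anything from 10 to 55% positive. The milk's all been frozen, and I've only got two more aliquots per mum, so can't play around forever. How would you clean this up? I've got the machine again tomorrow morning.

The smear is most likely casein micelles and residual fat, which pick up SYTO 9 dimly and can carry IgA. I'd clear the casein and trigger on fluorescence, practising tomorrow on spare milk before thawing any more study aliquots.

1. Spin at 10,000 g for 10 minutes at 4°C, remove the fat and move the resuspended pellet to a clean tube.
2. Incubate in PBS with 20 mM EDTA, around pH 8, for 10 minutes to break up micelles. Wash twice in 0.1 µm filtered buffer.
3. Block, stain with anti-IgA, wash, then try SYTO 9 at 0.5, 1.5 and 5 µM. Excess dye brightens debris.
4. Run slowly, triggering on green, and plot green against side scatter. Set the bright gate using milk spiked with your lactobacilli, allowing room for smaller, dimmer cells.
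5. Run buffer with stains, unstained milk and SYTO plus isotype to fix the gates. A twofold dilution should halve the event rate without changing percent positive.

Compare with and without EDTA. If the smear shrinks and the spike survives, go ahead, aiming for a few thousand bacterial events per sample.

If it persists, try fluorescent vancomycin as a second marker, accepting that you'll mainly count Gram positives. Report samples close to the blank as unquantifiable, since some milk contains very few bacteria.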